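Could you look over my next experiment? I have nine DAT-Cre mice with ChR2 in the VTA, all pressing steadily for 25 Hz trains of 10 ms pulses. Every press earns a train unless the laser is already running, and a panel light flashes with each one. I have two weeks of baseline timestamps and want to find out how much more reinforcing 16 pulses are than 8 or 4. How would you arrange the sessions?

The usual design keeps your schedule and compares press rates, but even a modest train can keep a mouse pressing as fast as it can. All three could then look equal. A short wait reveals which trains sustain responding across a gap.

Remove the panel light, since it can support pressing itself. Then add a 1 s lockout from train offset, logging unrewarded presses during trains and lockouts separately. Test one train per session in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. Recovery in the last block argues against fatigue.

Square-root the counts from each block's final five minutes and test the within-subject interaction of train length and lockout. Confirm that any advantage survives excluding presses during stimulation.

Pilot first, because results vary between labs. Three seconds can suppress mice, yet rats can work through 20 s intervals. Lengthen the wait if everything stays near baseline, and shorten it if everything collapses. Try 5–10 presses per reward too. Such ratios can separate frequencies in rats, but may not separate durations, and higher ones can extinguish pressing.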